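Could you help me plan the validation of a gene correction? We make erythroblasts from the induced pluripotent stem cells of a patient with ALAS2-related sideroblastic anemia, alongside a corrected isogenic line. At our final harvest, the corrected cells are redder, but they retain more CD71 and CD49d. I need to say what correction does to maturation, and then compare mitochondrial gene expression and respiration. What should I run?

CD71 and CD49d were calibrated as stage markers in normal cells, and both can be low in heme-deficient, iron-loaded cells that are still immature. Your corrected line could therefore be the more mature one. Agreement between the markers doesn't settle it, since one defect may move both.

1. Establish the direction from morphology, which matters most. Make May-Grünwald-Giemsa cytospins from both lines and have someone hide the labels. Compare the proportions of proerythroblasts and basophilic, polychromatic and orthochromatic cells. Rely on nuclear condensation and size, because correction will itself change cytoplasmic color.

2. Assess iron in cultures grown with and without 100 µM sodium ferrous citrate, using Prussian blue and a labile iron probe. Count a ring sideroblast when at least five granules cover at least one-third of the nuclear circumference. Unchanged transferrin receptor mRNA would not rule out loading.

3. Differentiate the patient cells with 1 mM 5-aminolevulinic acid, which enters the pathway after ALAS2, and stage them again. More heme, more late forms and fewer rings would support a maturation defect caused by heme shortage. Redness and globin levels alone cannot give you stage, since the mutation lowers them regardless.

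4. If the patient cells lag, collect corrected cells on several earlier days and choose a harvest that looks no more mature than the patient sample. Use that as your stage control, without sorting on either marker. Include it in both the expression and the respiration assays. Deficits that remain are unlikely to come from delay alone.

5. Claim improved maturation only if the slides support it, and disclose any conflicting flow result. A claim of faster maturation needs a time course.

The evidence for this reversal is thin and may not extend to your lines, and iron is only its suspected cause. Slides are imperfect too, so keep the rescue arm.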